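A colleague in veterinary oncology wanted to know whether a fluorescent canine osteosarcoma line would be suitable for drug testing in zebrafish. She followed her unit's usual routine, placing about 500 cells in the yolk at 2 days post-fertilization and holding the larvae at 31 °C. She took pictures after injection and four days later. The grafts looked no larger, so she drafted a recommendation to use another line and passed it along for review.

Rejecting the line is premature. Cells that stall or shrink in yolk can flourish elsewhere, and her pictures could also straddle a rise and fall. Mouse melanoma can expand for three days, then crash at 5 to 6 days post-fertilization, a loss that dexamethasone prevents, implicating host immunity. Labs see different patterns, so she should check hers by injecting yolk and perivitelline space in parallel at 31 °C and imaging daily. With B as area × mean intensity summed across deposits, she should report B(peak)/B(0) and B(final)/B(peak) if a peak emerges, and B(final)/B(0) otherwise.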